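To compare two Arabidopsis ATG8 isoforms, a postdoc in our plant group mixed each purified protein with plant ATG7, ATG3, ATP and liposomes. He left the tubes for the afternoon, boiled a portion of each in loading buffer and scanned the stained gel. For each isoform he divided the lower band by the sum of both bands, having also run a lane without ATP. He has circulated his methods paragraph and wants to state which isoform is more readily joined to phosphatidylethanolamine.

His calculation assumes that everything in the lower band carries lipid, and nothing in the experiment tests that assumption. ATG7 activates ATG8 proteins by attaching AMP to the C-terminus. For the mammalian relative LC3B, this soluble intermediate can run together with the lipidated form. Whether these plant isoforms behave similarly on his gel needs checking, but an isoform that merely accumulates more intermediate could appear to be the better substrate. Withholding ATP blocks both reactions, so that lane would look clean either way.

The main revision is to isolate the liposomes before boiling anything.

1. Centrifuge the protein stocks to remove aggregates. For each isoform, assemble a complete reaction and three controls, leaving out ATG3, ATP or liposomes. The first is the most informative, since activation proceeds and membranes are present, but lipid cannot be attached.
2. After incubation, spin the detergent-free mixtures for 30 minutes at about 180,000 × g.
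3. Transfer the entire supernatant without delay. Unmodified and AMPylated ATG8 remain in it, while the conjugate travels with the liposomes.
4. Give both fractions the same final volume in loading buffer and run equal portions next to each other. Measure Coomassie bands in the linear range, with background removed.
5. Divide the lower pellet band by the combined ATG8 signal from both lanes, then multiply by 100.

Genuine product should disappear with each of the three omissions. Whatever pellets without liposomes or ATG3 represents background, such as protein clinging to plastic. He should also follow a fluorescent lipid through the spin, extending the run or switching to flotation if much stays suspended.

A lower supernatant band that survives removal of ATG3 but needs ATP and ATG7 points to AMPylation. Its amount may differ between isoforms and fall during productive conjugation, which rules out a single blank subtraction. His simpler assay is defensible if that band is negligible throughout, or if he demonstrates that his gel resolves intermediate from conjugate.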